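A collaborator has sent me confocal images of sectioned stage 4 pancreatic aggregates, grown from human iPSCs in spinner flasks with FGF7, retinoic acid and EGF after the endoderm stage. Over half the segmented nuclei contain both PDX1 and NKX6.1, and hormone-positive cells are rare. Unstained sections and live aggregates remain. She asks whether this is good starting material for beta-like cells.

She should co-stain spare sections for CDX2, PDX1 and NKX6.1, then divide triple-positive nuclei by all PDX1+/NKX6.1+ nuclei. Her medium lacks a BMP inhibitor, so convincing progenitors may harbor an intestinal program and induce poorly, however rare early hormone-positive cells are. Whole-section CDX2 would mislead by including NKX6.1-negative cells. If overlap is high, I would try 50 ng/mL Noggin throughout stages 2–4, though the evidence is limited. I would still require C-peptide+/NKX6.1+ yield from a side-by-side induction, because brief early LDN193189 also lowers CDX2 without improving endocrine output.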